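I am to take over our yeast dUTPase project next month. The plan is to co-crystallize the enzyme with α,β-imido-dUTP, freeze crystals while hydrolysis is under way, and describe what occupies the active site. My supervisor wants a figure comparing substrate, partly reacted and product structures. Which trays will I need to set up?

Most people would get the product structure by soaking in dUMP, and that was my first thought too. But in Mason-Pfizer monkey virus dUTPase with this analogue, the soaked pose leaves an extra peak by the α-phosphorus empty, while dUMP in fully aged co-crystals fills it. With only a soak, I could mistake product for a pentacovalent species. That second pose is unproven for yeast, so aging is my starting point and superposition will be my check.

I therefore need spare drops, identical to those for the partly reacted crystals. Premixing with natural dUTP is no shortcut, since that gives the soaked pose in the viral enzyme. Completion takes over 4 days there, but I will judge mine by the loss of the β- and γ-phosphates from omit maps.

If my partly reacted map has an extra peak, I will see whether an aged-product oxygen falls in it, then test substrate at q plus product at 1 − q, taking q from the leaving group. I will set duplicate trays and reserve one for aging.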